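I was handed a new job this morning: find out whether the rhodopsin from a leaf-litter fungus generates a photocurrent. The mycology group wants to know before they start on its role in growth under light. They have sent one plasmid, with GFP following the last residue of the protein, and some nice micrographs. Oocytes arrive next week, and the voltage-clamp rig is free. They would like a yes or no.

Their plasmid can give me a yes, and then I needn't rebuild anything. It can't give me a no. GFP sitting right against the tail might kill the current, however good the pictures look, and a tiny epitope might too.

So I need a version with no tag at all. But what if that one barely gets to the membrane? I also need one built for delivery. I'll cut off any predicted targeting peptide and lead with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit plus Coccomyxa rhodopsin's first ten. After the fungal sequence come the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. I must check on the map that the trafficking signal precedes the tag.

Will a fungal protein care? I don't know, since the idea rests on essentially one diatom pump. Injecting all three into the same batch, with retinal and a proven pump for comparison, is how I'll find out.

If all three are quiet, I'll request an independent test of untagged protein. Their growth experiments should stay tag-free unless I see a fusion work.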